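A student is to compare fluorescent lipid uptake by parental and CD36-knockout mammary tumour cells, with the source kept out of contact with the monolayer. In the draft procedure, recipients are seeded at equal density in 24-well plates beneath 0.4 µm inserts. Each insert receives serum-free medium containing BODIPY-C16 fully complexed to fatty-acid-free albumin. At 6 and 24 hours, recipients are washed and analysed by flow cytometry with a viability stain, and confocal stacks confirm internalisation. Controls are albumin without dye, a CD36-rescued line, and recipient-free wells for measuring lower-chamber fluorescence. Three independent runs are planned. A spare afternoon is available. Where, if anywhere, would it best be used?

An albumin molecule is about 7 nm across, and the pores are 400 nm, so the carrier and its bound BODIPY-C16 have more than fiftyfold clearance. Because the probe is fully complexed, delivery does not depend on droplets or aggregates squeezing through, and albumin should also limit losses to the plastic.

Speed is the closer question. Albumin diffuses a millimetre, roughly the gap beneath an insert, in two or three hours. Crossing the membrane could take anywhere from a few hours to a day or more to approach equilibrium, depending on pore density. The cells may therefore see a rising concentration at six hours, but a useful fraction should have arrived, and micromolar amounts of this bright dye ordinarily give signal far above autofluorescence. All lines sit under the same inserts, and the recipient-free wells already measure what gets through, so a separate transfer pilot would repeat part of the experiment.

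Might the cells consume the probe so quickly that supply hides a difference between them? A hundred thousand cells occupy a few tenths of a microlitre beneath roughly 600 µL of medium, so they would need to concentrate it several hundredfold to deplete it appreciably. Lipid storage makes that a possibility by 24 hours, but albumin competes strongly for the probe, and the earlier sample gives a comparison with less accumulation. At either time the student is measuring net uptake, including retention and CD36-independent entry, so a modest knockout effect would be a legitimate result.

The other ways of getting a misleading difference are already covered. Flow cytometry measures fluorescence per cell, which limits the influence of unequal growth, and the viability stain excludes cells dying without serum. Confocal stacks separate internal dye from surface staining, albumin alone sets the background, and the rescued line tests whether a deficit belongs to CD36 or to a peculiarity of the clone.

I see nothing that an extra afternoon would settle better than the three planned runs, so the student should start them as written.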